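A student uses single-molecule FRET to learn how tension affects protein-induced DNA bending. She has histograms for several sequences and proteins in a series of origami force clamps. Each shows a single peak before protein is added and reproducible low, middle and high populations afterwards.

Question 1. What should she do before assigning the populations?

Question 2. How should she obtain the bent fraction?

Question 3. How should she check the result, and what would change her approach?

**Answer 1.** She should measure the same labelled DNA with protein but without origami. Her existing control misses any signal that requires both protein and carrier, and such a signal can be perfectly reproducible. The complete comparison is free duplex and origami, each with and without protein, using matched buffer, concentrations and burst selection. The duplex locates the unbent and bent peaks for every sequence and protein pairing.

She should also cut the spring strand to make a zero-force carrier. Extra density that is absent from the duplex, yet persists on origami across sequences, proteins and forces including zero, counts as carrier-associated background.

**Answer 2.** Given that pattern, she fits one Gaussian to protein-free histograms. For the rest she uses unbent and bent Gaussians plus a middle one of fixed area. Normalised histograms whose outer peaks are far apart provide a reasonable value. Dropping this component can distort the main peaks, and freeing it lets it take up their events.

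She then computes f = A_bent/(A_bent + A_unbent). Counting a background share m as bent would add m(1 − f). For example, if m were 0.10, a true fraction of 0.20 would read as 0.28, whereas 0.80 would read as 0.82. Rare bending is inflated most, so the force dependence would look too shallow.

**Answer 3.** One area should leave acceptable residuals throughout, and her conclusions should withstand plausible changes to it. She reports the component and controls without calling it a bending state. Its origin is unknown and its irrelevance is only inferred, so each construct needs its own check.

Position alone never justifies exclusion, because a real bent peak can overlap the background, making both areas less certain. If the middle population occurs on the duplex, or varies systematically with force or added factors, she must leave its area free. She then considers dye effects, a genuine intermediate or exchange, which requires dwell times comparable to or shorter than a burst.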